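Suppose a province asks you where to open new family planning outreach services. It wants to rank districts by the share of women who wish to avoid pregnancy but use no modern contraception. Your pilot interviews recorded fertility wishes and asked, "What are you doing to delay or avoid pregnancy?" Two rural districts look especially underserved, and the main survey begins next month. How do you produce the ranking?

Start with who gets counted as a user, because a woman who leaves her implant unmentioned looks like someone your services have missed. You might assume that women always volunteer clinic methods. Yet naming each method can lift modern prevalence by a few points to around ten, and in some places implant and injectable reports double. Uneven gains could reorder your districts.

First, and most importantly, follow the open question by describing and asking about every method not volunteered. Ask everyone, including women who said they use nothing and women who already named something.

Second, use one period, such as the past month, and store spontaneous and prompted answers separately.

Third, fix your categories beforehand. We will call only withdrawal and periodic abstinence traditional.

Fourth, calculate weighted shares before and after prompting for modern only, M, traditional only, T, both, C, and neither.

Fifth, declare your main counting rule and report both, in percentage points. The modern gain is ΔM + ΔC. If each woman gets only her most effective method, the traditional gain is ΔT, and you should expect modern methods to gain more. If every method counts, it is ΔT + ΔC, and modern gains can still rival it.

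Sixth, confirm that nonuse falls by ΔM + ΔC + ΔT. Cross-tabulate the earlier and later categories to distinguish newly identified users from women adding a method. Where implants or injectables jump, compare interviewers and ask for insertion or injection dates.

Now calculate each district's weighted share wishing to avoid pregnancy without modern contraception, using both sets of answers. Show the province which priorities change.

Remember that prompted answers may include overreporting, and the reasons for omission are untested. Researchers' findings are also mixed, so pilot the prompts in your own districts and inspect each method before trusting the pattern.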